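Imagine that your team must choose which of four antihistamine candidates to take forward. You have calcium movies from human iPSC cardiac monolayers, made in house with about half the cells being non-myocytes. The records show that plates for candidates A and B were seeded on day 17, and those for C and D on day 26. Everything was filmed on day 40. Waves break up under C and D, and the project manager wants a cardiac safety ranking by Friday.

Before you rank anything, ask how old the cells were when they were pulled apart. Matching the filming day feels like enough, but at around day 20, unpurified cardiomyocytes can lose much of their capacity to rebuild a connected layer. The plates for C and D were seeded beyond that point. Their waves might have broken with no drug present, even after two weeks of recovery.

Can statistics rescue the ranking? They cannot separate compound from seeding day here, because the two changed together. Look at any vehicle movies, and tell the manager that the comparison needs repeating.

This time, seed every plate on day 15, within the window of days 12 to 18, and leave the cells there until day 40. Always allow at least ten days. Keep undissociated wells for comparison, and demand smooth waves with one-to-one capture at 60 and 100 bpm before dosing. Then rank the changes against vehicle.

Day 20 is one laboratory's estimate, so test your line by seeding on days 14, 18 and 24 and filming at a single age.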